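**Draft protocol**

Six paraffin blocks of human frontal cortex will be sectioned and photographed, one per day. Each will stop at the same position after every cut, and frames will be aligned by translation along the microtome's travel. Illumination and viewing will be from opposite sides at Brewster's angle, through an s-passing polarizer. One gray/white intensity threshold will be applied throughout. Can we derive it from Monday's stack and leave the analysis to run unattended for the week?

**Comments**

Frame-to-frame jitter is what reviewers usually query, and your fixed stop and translation step cover it.

The schedule assumes that brightness reports composition, although the optics select light reflected off the very surface. In that situation brightness largely follows the finish, probably because the reflection leaves the specimen's own contribution too small to see. Here the finish is knife-cut wax, so Monday's threshold is liable to divide stripes from their background instead of gray from white. You could section all six blocks before finding out.

Exact Brewster lighting gives too little tissue contrast, and the light needs to move a few degrees. That move can also reverse the gray/white order, so a threshold chosen beforehand could swap the labels. Settle things in this sequence:

1. Before collecting, cut to a face that includes both tissues.
2. Retain the camera position and polarizer. Raise the light a few degrees, angled down at the block, and photograph several offsets.
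3. Reject those with faint anatomy under heavy stripes, and those showing buried tissue. Take the best contrast among the rest, allowing some striping.
4. Secure the light, identify the tissues anatomically, and only then derive the threshold.
5. Check it against a stained section and on each new block before batch analysis, and recheck it whenever the light is moved.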